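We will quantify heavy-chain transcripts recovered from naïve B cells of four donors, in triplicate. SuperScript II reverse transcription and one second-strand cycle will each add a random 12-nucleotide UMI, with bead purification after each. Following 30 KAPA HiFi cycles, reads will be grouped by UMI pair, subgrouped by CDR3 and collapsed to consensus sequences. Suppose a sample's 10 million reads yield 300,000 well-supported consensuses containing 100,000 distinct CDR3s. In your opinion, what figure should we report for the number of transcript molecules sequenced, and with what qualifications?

Reverse transcription gives each cDNA one UMI, and the single second-strand cycle adds the other. Because purification removes the tagging primers before amplification, the 30 PCR cycles copy existing pairs. Each well-supported consensus therefore represents, to a good approximation, one original transcript, here with an average of up to about 33 reads.

Could different molecules receive the same pair and be merged? Twenty-four random bases provide about 2.8 × 10¹⁴ combinations. Among 300,000 molecules there are about 4.5 × 10¹⁰ pairwise comparisons, giving roughly a 1 in 6,000 chance of even one collision in the sample. Uneven base composition would raise this somewhat, but nowhere near enough to affect the count, and CDR3 subgrouping would separate nearly any pair that did collide. No collision correction is needed.

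You should report approximately 300,000 heavy-chain transcript molecules sequenced for this sample, stating the minimum read support and how UMI sequencing errors were handled. This counts molecules that were captured, tagged and adequately sequenced, so it is lower than the number in the starting RNA, and it is not a cell count. Report the 100,000 distinct CDR3s separately as observed diversity. An average of three transcripts per CDR3 is reasonable, since each naïve B cell contains multiple copies of its heavy-chain mRNA. Give each donor's mean and spread across the triplicates to show how reproducible recovery is.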